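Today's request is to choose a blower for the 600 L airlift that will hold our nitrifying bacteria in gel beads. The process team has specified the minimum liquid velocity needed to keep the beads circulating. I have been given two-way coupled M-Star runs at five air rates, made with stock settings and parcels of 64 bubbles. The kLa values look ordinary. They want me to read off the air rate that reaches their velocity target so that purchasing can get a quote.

My answer rests entirely on the velocity curve, so I need to know how hard those parcels push. Their force is N^n times a single bubble's, and M-Star's stock third-law coupling exponent has been 0.5. If these files use it, 64 bubbles act as eight and the velocities are probably about half what individual tracking would give. I could end up ordering far too much blower. Ordinary kLa values offer no reassurance, because a slow loop keeps bubbles around and maintains their surface area.

I will check the exponent, change it to 1 and rerun with the smallest affordable parcels. Merely dropping to ten bubbles per parcel would leave me about a third short on velocity. Instability at full coupling is mainly a concern in industrial vessels, but I will still inspect the surface and look for gas fractions exceeding one.

At one air rate, I will compare mean velocity, holdup and kLa individually with an N = 1 case, and request circulation and holdup measurements from the rig. Once those agree, I can size the blower from the new curve.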